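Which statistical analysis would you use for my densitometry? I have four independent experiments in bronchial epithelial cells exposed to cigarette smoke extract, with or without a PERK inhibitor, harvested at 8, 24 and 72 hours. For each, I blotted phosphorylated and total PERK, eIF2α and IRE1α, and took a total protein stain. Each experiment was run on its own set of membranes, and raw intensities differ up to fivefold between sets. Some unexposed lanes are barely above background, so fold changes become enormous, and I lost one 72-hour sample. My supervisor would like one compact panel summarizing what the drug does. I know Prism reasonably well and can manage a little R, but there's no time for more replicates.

I'd fit a mixed-effects model to log ratios in Prism, which handles both the membrane differences and the missing sample.

1. Calculate log2(phospho/total), using the stain to check loading and whether totals change. Skip fold changes over unexposed lanes.
2. For each protein, analyze the smoke-exposed samples with drug and time as factors, both matched by experiment. Leave the lost sample blank.
3. Compare inhibitor with vehicle at each time, using Šídák's correction.
4. Plot those log2 differences in one panel, grouped by protein and time, with individual experiments, 95% confidence intervals and a zero line.

Show IRE1α at all three times, since a PERK inhibitor such as GSK2606414 may lower its phosphorylation only late. If that happens in your cells, report both sensors as affected.

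Put unexposed controls in a supplement, and treat effect sizes as approximate wherever inhibitor lanes approach background. With four experiments, a wide interval spanning zero is inconclusive.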